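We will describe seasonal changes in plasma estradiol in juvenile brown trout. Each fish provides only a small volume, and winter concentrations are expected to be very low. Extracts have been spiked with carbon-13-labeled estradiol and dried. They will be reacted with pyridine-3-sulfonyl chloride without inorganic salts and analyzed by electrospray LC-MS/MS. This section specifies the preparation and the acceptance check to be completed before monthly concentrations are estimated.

Quinuclidine in acetonitrile will serve as the base, in excess of all HCl present or released. DMAP suits an activated aryl fluoride, but here it would probably sacrifice over half the signal, which isotopic correction cannot recover. Starting from 60 °C for 15 minutes, we will optimize time and base concentration. Because the evidence is sparse, equal spikes will also be derivatized in carbonate buffer, with both sets desalted identically. Acceptance requires 100 × (absolute product area with quinuclidine)/(absolute product area with carbonate) to approach 100%. We will then establish the quantification limit in trout plasma.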